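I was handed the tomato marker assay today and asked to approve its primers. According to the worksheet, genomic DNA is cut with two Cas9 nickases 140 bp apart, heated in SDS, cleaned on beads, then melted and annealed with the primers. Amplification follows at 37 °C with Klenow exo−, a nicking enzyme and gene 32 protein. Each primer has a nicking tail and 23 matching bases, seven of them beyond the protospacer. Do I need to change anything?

I would normally calculate one Tm for all the matching bases, which misleads if Cas9 stays bound and cuts the first copies short. Only the seven overhanging bases could then pair, and I would extend that segment until it alone exceeded 50 °C.

But our hot SDS treatment and cleanup take Cas9 away before Klenow arrives. The copies should therefore include the other primer's full site. I will use the ordinary Tm for all 23 bases, check for dimers and hairpins, and approve the primers unchanged if they pass.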